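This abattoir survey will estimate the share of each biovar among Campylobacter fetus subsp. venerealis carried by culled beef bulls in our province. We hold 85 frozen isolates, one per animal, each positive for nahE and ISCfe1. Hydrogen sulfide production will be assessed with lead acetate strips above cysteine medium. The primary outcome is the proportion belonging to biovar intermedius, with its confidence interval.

Final classification will use readings at both 72 hours and five days. Stopping at the conventional 72 hours would move about a fifth of intermedius isolates into the venerealis count, whereas the later reading should recover most of them.

Cultures will be held microaerobically at 37 °C in sealed containers, with an uninoculated control and reference strains of each biovar. Blackening on either occasion will define intermedius, and early negatives will be coded as pending. Isolates negative on day five will undergo L-cysteine transporter PCR, with 714 bp scored as intermedius and 310 bp as venerealis. PCR will prevail in disagreements, and both results will be tabulated with incubation times. Negatives lacking a PCR result will be listed as presumptive venerealis.

Because the extended reading has had little validation, a random subset will receive PCR regardless of strip colour. This will estimate the intermedius proportion, p, and each reading's miss rate, m. Assuming no false positives, we will report pm/(pm + 1 − p) as the probability that a strip-negative isolate is intermedius.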